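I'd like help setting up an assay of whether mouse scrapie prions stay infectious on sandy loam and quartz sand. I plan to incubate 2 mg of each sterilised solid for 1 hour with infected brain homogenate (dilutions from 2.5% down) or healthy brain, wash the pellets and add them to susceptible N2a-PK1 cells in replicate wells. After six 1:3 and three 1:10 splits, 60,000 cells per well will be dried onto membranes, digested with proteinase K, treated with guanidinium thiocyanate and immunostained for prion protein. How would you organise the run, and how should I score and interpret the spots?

I start with what makes a spot: protease-resistant prion protein that binds antibody, whether newly made by cells or left over from the inoculum. If the bound prions were not infectious at all, could leftovers fool me? Six 1:3 and three 1:10 splits give about 730,000-fold dilution, reducing 2 mg of solid to roughly 3 ng if it transfers evenly. Sand will mostly settle and stay behind, while fine clay may travel with cells, but it cannot multiply. Carryover would have to beat that dilution by orders of magnitude to mimic a spot-rich well, so I think it unlikely.

Could the solids themselves stain, or hide infection by harming cells? Healthy-brain pellets reveal particle staining and incomplete digestion. Early toxicity or abrasion could lower sensitivity, so I'd record growth over the first splits, but cultures that keep pace with controls are unlikely to conceal substantial infection.

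I'd run both solids across the dilution series, alongside healthy-brain pellets, untreated cells and the same infected dilutions without solid, using a strain PK1 cells support, such as RML. I'd add top-dose pellets passaged with prion-resistant cells to measure carryover directly. Under your approved prion containment, I'd split everything on one schedule, handling negatives first with fresh tips. I'd also blot fewer cells in parallel, since spots may merge at 60,000.

I'd count discrete, cell-sized spots with fixed settings and call wells positive above a preset threshold, such as the matching healthy-brain mean plus five standard deviations. I'd report spots per cells plated and the fraction of positive wells at each dilution. I expect dose-dependent positives from both solids, and with clean controls that means infectivity remained on the washed particles. Differences between solids combine binding, wash losses and delivery to cells, so I'd report them as relative recovered infectivity, and negatives as below detection.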